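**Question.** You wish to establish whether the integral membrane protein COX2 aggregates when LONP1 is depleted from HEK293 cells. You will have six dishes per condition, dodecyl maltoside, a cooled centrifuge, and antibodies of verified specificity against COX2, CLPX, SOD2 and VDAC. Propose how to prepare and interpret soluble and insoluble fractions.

**Model answer.** Misidentified bands are an obvious worry, but the antibodies are verified.

The weakness lies in equating a whole fraction with one molecular state. When several states give the same signal, the chosen one is overestimated. Total iron, for instance, overstates the mass of acid-etched nanoparticles because dissolved iron also registers.

Here the antibody probably detects poorly extracted or loosely associated COX2 alongside any resistant aggregates, favoring a false positive.

After mild detergent alone, COX2 can pellet from LONP1-depleted cells even though sonication would release most of it, and the same may happen in these HEK293 cultures. I would therefore extract in 1.5% dodecyl maltoside, sonicate half of each lysate on ice for eight 5-second pulses, and only then spin both halves at 20,000 × g for 15 minutes. Aggregated CLPX should remain insoluble, with SOD2 and VDAC extracted. I would accept aggregation only if the depletion-induced excess of pelleted COX2 persisted in the sonicated half.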